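Detergent partitioning is meant to reveal whether a protein carries a lipid anchor, which draws it out of water and into detergent. Aggregated proteins partly stay behind, probably because their lipid is buried, and so appear unanchored.

Blots of intact membrane channels can mislead similarly. An antiserum may miss a mutant's assembled channel although another antibody finds it, possibly because the first one's sites are hidden or disrupted. Both methods let one accessible feature stand for the whole molecule.

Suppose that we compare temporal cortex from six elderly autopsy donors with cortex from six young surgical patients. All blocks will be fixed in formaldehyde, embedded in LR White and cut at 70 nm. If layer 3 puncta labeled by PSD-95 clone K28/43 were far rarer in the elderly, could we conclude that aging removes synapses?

This count also rests on one feature, and will fall if that feature becomes unavailable. The clone's binding site corresponds to the lipid anchor, and autopsy tissue to the aggregate or mutant channel. K28/43 labels surgical cortex well but gives almost no specific signal in identically processed autopsy cortex, mimicking massive synapse loss. Postmortem masking or alteration is plausible but untested.

No conclusion about aging follows. Rescreen sibling clones on the study blocks, starting with K28/77; K28/74 and K28/37 also work. Titrate on several donors, requiring puncta that span two sections beside synapsin. Use one clone for both cohorts, and reproduce any drop with a second, remembering that even working clones may not recover surgical densities.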